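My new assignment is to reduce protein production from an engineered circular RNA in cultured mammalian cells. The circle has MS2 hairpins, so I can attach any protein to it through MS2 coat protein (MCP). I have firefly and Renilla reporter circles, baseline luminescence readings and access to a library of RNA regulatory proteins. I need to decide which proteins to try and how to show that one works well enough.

The choice of effector matters most. My instinct is to cross off everything involved in deadenylation or decapping, since a circle offers neither substrate. That would cost me CNOT7 and DCP1A, each capable of over 90% repression when tethered to a synthetic circle. The natural-looking choice, YTHDF2, offers around 40% on plasmid-derived circles, which is only a rough comparison. CNOT7 represses even without catalytic activity, whereas DCP2 seems not to repress at all. Recruitment of other machinery might explain this, but it is unproven, so I will rank proteins by what they do when tethered.

First, I will build MCP-CNOT7, MCP-DCP1A and neutral Flag-MCP. My backups are TOB2, CNOT2, CNOT4 and ZC3HAV1, which have support from plasmid assays.

Second, I will work in the final format, because plasmids let effectors influence splicing or the linear precursor. For synthetic circles, that means RNase R treatment and effectors supplied as capped, tailed mRNA. Digestion does not guarantee purity, so I will also run a gel.

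Third, I will seed a 96-well plate at 20,000 cells per well. A day later, each well gets 100 ng of RNA, split 6:1:1 among effector, hairpin-bearing firefly circle and hairpin-free Renilla circle.

Fourth, at 48 hours I will calculate remaining output as (firefly/Renilla with effector)/(firefly/Renilla with Flag-MCP). I expect roughly 0.1 or less. A time course and titration will follow.

Fifth, I will make sure that removing the hairpins abolishes repression and that Renilla counts hold steady.

Finally, I will measure RNA by RT-qPCR across the junction. Stable RNA would point toward translational repression, though endosomal RNA could conceal decay. CNOT7 D40A will tell me whether catalysis matters, but it is no negative control.

The evidence for synthetic circles is thin, so my cells, IRES and hairpin placement all need this test. I will not promise complete shutoff.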